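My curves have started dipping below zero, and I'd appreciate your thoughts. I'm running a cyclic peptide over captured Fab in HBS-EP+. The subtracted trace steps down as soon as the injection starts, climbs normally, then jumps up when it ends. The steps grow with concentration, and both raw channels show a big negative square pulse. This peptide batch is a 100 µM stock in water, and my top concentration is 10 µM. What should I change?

Match your samples to the running buffer, because the water in your peptide stock is almost certainly responsible. At 10 µM, the sample is 10% water, which lowers its refractive index and produces the negative pulse in both channels. The Fab surface excludes slightly more liquid than the reference, so subtraction leaves a step.

Any of these should fix it:

- The easiest is to mix nine volumes of stock with one of 10× HBS-EP+. That gives 90 µM peptide in 1× buffer, which you can then dilute in running buffer from the instrument's bottle.
- If you have powder and solubility allows, dissolve it directly in running buffer.
- If the concentrated peptide dislikes salt, run in 0.9× HBS-EP+. Make the top sample as you do now, then dilute it in the 0.9× buffer.

To confirm the cause, inject your current buffer with 10% added water and no peptide. It should reproduce the steps without the climb. Ordinary buffer blanks can't remove this artifact because they lack the mismatch.

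If steps remain after matching, suspect residual TFA or salts in this batch, check the sample pH and desalt. Your existing data may still be usable with a local bulk refractive index term, but I'd repeat the run before reporting constants, since that term can hide fast binding.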